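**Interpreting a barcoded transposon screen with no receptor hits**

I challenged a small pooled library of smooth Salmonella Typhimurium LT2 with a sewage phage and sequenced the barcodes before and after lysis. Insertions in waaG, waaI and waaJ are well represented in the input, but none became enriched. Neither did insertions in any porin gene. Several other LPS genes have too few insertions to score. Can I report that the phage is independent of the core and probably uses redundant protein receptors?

**Best answer**

Barcode enrichment arises when a mutant survives better than its neighbours, so a flat score cannot tell you by which route the cells were killed. Your waaG, waaI and waaJ mutants lack O-antigen as well as core sugars. This may uncover a protein through which the phage kills them, even if it needs a core sugar on wild type. The porin mutants are still smooth and would die by the core route. Neither group would become enriched.

Resolve this with individual strains.

1. Most importantly, construct ΔwaaB, which removes the branch galactose Gal II but retains O-antigen. Make a complemented version too.
2. Check for a wild-type ladder on a silver-stained gel. A weak ladder could let the protein route reopen.
3. Make ΔwaaL as a rough control with a complete core, and ΔwaaG as a truncation.
4. Calculate efficiency of plating as mutant titre divided by reference titre. Compare smooth strains and ΔwaaL with wild type, and ΔwaaG with ΔwaaL.
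5. Measure adsorption on everything, including sensitive strains. Begin with 0.01 phage per cell for 20 minutes, adjusting from a wild-type time course. Calculate 1 − (supernatant titre / cell-free control titre).

Resistance in ΔwaaB that complementation reverses means that wild-type infection needs Gal II, whatever the barcodes say. Sensitivity clears Gal II alone. If ΔwaaG binds poorly but plaques normally, the core probably assists attachment to rough cells. If ΔwaaL resists, O-antigen is required and truncations are uninformative, whereas increased sensitivity marks O-antigen as a barrier.

For confirmation, preincubate phage with purified LPS. If Gal II is bound, wild-type and complemented LPS should block adsorption, while ΔwaaB LPS should not. Also delete candidate porins in both smooth and rough backgrounds. Evidence for this route switch is narrow, so treat it as a possibility to test.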